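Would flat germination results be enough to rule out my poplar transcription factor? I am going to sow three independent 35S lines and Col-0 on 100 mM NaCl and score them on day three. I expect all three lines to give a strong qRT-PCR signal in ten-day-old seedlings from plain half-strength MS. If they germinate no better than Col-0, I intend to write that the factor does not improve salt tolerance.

That would not be enough, because your RNA would come from older plants that never met salt. A 35S-driven transcript can be plentiful on plain medium and fall steeply on NaCl in independent lines. This happens with the willow factor SmAP2-17 and probably conceals its protective effect, so check whether yours stays up.

Sow Col-0 and your three lines with and without 100 mM NaCl, in three biological replicates, and collect the germinating seeds at 48–72 hours. Run qRT-PCR using reference genes that salt does not shift. For each sample, subtract the mean reference Ct from the transgene Ct to get ΔCt. The fraction of transcript retained is 2^−(ΔCt with salt − ΔCt without salt), and it belongs next to each germination percentage.

If some lines stay near one, concentrate on those with the lowest ΔCt on salt. If all three fall by more than replicate variation, describe flat germination as inconclusive. Write your negative sentence only for lines that keep the transcript and still gain nothing.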